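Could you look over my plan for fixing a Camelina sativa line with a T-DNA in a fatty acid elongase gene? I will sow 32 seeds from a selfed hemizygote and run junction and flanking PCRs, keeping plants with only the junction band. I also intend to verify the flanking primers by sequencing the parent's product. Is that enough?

The parent's read cannot vouch for its offspring. Primers that read correctly in hemizygotes can amplify a same-sized related locus, likely a homeolog, in homozygotes.

Score at least 12 carriers. If about a third lack the flanking band, proceed. If few or none do, sequence both products from each two-band plant, plus a wild-type flanking product, and compare copy-specific bases with the junction read. For off-target bands, redesign with a wider interval and more 3' mismatches to the homeologs, then rescore. If every carrier matches, suspect an abnormal insertion and switch lines.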